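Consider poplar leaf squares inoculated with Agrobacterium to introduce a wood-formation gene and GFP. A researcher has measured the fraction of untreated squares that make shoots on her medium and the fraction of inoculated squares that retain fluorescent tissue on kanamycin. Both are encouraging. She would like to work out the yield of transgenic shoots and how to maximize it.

A square must retain transformed cells, with probability t, and then regenerate from them, with conditional probability s. Yield is therefore t × s. Untreated regeneration does not measure s, which can be near zero, making heavier infection futile. Hence media must be compared directly, as independent fluorescent shoots divided by squares inoculated, under selection. Since s can depend sharply on both auxin type and concentration, test different auxins at 0.1–0.5 mg/L, 0.1 apart, across cytokinin levels. Since s covers shoot formation, hold each mixture from preculture through that stage. Evidence for this sensitivity is sparse and from grapevine, so replicate in poplar.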